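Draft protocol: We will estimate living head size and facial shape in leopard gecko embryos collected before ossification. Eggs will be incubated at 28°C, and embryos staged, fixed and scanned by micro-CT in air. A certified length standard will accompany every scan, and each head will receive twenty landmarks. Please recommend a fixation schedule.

Comments: Scanner drift is the usual concern, but your length standard covers it. The weaker point is that processed tissue is your only evidence of living form. Preservation can compact soft structures while leaving them convincingly regular. Muscle embedded in Technovit 9100 resin, for example, still gives X-ray peaks from its filaments, but at much reduced spacings. Your landmarks could also close up, making the faces seem smaller than they were.

That is a suspicion for geckos. In embryonic mouse heads, Bouin's can remove 26–27% of linear size, against an expected 10–20%, requiring division by 0.735. Formaldehyde–glutaraldehyde removes about 2–8%. Even mouse results differ among labs, so calibrate:

1. Photograph fresh embryos submerged in a repeatable pose.
2. Try overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast.
3. Rephotograph after fixation and scanning, and divide study sizes by the fraction retained.
4. Measure each head's Procrustes distance from its fresh shape, since retaining size does not ensure that shape withstands scanning in air.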